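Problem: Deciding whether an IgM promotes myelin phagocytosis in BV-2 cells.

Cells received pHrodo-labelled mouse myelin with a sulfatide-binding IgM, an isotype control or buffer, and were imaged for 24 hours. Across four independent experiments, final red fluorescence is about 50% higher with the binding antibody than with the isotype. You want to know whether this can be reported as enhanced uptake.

Check the buffer wells first. Control IgM can depress 24-hour uptake, and a drop of one third would create your entire difference even if the binding antibody did nothing.

1. Subtract background from the test (T), isotype (C) and buffer (V) signals. All must come from wells containing cells and myelin on the same plate.
2. Calculate T/V, C/V and T/C for each experiment.
3. Compute 95% confidence intervals from the log ratios across experiments, back-transform them and report all three.

If the T/V interval lies above 1, uptake increased. If the T/C interval does too, you can call the increase specific to your antibody. If only T/C passes, stimulation is unproven, and C/V shows whether suppression accounts for the gap.

When the isotype departs from buffer, repeat with a second nonbinding IgM, matching buffers and removing preservatives. Evidence for suppression is limited to one laboratory and one control product, so measure it on your own plates instead of applying a fixed correction.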